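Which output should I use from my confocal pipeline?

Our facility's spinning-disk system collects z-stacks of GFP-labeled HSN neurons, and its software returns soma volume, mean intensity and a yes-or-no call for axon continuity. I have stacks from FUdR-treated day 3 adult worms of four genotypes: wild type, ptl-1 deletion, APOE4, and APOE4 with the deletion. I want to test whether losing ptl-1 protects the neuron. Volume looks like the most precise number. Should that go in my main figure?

I would go back to the stacks and score axon shape. Losing ptl-1 by itself makes the soma look bigger and dimmer without increasing bagging (internal hatching), and sharper optics cannot remove that confound. The continuity call also passes axons that are intact but kinked.

Orient each stack as a side view and inspect the roughly 11 µm between soma and vulval muscles. Pass axons that head straight ventrally, or go forward and then turn ventrally once. Fail those with an extra 90° corner, an odd 45° stretch or an anterior hook. Compare failed over scored axons by chi-squared test, aiming for 80–100 worms per genotype, and use traced length as support. These shapes resemble guidance mistakes but accumulate in adults, which you can check with L4 and day 1 stacks.

Keep a separate blind score for blebs, beads and absences. Both APOE4 and the deletion dim GFP, so verify undetected cells under Nomarski optics.

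The shape criteria rest on one lab's epifluorescence work. Confirm that your scores follow bagging in unsterilized siblings, with the deletion alone near wild type.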